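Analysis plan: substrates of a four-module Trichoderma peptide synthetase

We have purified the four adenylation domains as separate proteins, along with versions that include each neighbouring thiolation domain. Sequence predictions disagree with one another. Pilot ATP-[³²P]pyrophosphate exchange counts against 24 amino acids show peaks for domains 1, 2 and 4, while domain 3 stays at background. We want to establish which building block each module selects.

Domain 3 will be rescreened by hydroxylamine trapping before we alter its construct or the panel. Exchange labels ATP only when adenylation runs backwards, so it can miss a working enzyme. Trapping needs only the forward reaction. How often exchange fails this way is unknown.

1. Complete the exchange screen on all domains with 5 µM enzyme, 5 mM amino acid, 5 mM ATP, 1 mM labelled pyrophosphate, 2 mM MgCl₂, 1 mM TCEP and 50 mM Tris, pH 8. After two hours at 25 °C, count charcoal-bound label. Clear profiles need no trapping.

2. Test every silent domain against all 24 amino acids in 300 µL reactions containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. Incubate for 16 hours at 30 °C.

3. Add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge and read the supernatant's iron-hydroxamate colour at 540 nm.

4. Subtract each substrate's no-enzyme blank. Substrates that are already hydroxamates bind iron themselves, so assess those by exchange or mass spectrometry.

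5. Within each domain and assay, calculate 100 × net signal / highest net signal. Provisionally assign the strongest substrate clearly above the no-amino-acid control. Endpoints only rank candidates, so separate close ones by initial rates.

6. Incubate the phosphopantetheinylated two-domain protein with its candidate, ATP and magnesium, and measure its intact mass. Expect a gain of n × (amino acid mass − 18.01 Da) for n residues. Excess substrate can produce multiple loading that hides the single-residue peak. If multiples appear, limit amino acid and ATP to about two equivalents per protein.

7. Compare assignments with the product, allowing one domain to supply several residues.

Only if both screens fail will we investigate missing substrates, folding or boundaries, including retaining the upstream condensation domain.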